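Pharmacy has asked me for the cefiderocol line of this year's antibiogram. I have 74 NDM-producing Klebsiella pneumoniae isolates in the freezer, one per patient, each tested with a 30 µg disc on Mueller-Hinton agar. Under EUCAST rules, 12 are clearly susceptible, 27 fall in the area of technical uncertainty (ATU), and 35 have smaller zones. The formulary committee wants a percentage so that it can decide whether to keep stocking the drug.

My first thought is to resolve the 27 and count the 35 as resistant. But in these organisms even zones below the ATU can be falsely resistant, possibly most of them. Minimum inhibitory concentrations (MICs) may sit near the breakpoint, disc brands differ, and uptake of the drug depends on iron availability, which varies with the agar. All 62 therefore need broth microdilution.

1. I will accept the 12 and mark the rest as pending.
2. I will use iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated kit after checking EUCAST's product warnings.
3. I will inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours.
4. The MIC is the first well with a button under 1 mm or only faint haze, unless the kit specifies otherwise. Susceptible is ≤2 mg/L and resistant is anything higher, subject to our current table.
5. I will report (12 + the number susceptible by MIC) ÷ 74, stating the method. Until then, 12 of 74 is only a provisional lower estimate and no reason to drop the drug.

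The evidence for this problem covers few materials and probably few clones, without clinical outcomes, so I cannot borrow a correction factor. Some isolates will really be resistant.

To check our own discs, I will run MICs on the 12 too and tabulate categories above, within and below the ATU, noting how I count ATU results. Matching categories divided by all isolates should reach 90%. False resistant results divided by MIC-susceptible isolates should not exceed 3%. I will also calculate false susceptible results divided by MIC-resistant isolates. Kits make errors too, so some discordant isolates will go to the reference laboratory.

If most discs need confirming again next year, we should start with broth.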